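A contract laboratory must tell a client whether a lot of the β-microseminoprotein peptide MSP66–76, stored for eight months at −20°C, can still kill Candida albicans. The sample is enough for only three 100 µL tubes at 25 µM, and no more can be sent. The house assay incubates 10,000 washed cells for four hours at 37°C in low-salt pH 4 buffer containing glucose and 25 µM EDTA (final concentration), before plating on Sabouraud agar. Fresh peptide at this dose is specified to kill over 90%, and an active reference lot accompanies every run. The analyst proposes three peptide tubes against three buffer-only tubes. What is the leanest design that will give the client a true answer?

With only three tubes' worth, I need to know where this peptide could be lost before it meets a cell. It gets thawed, diluted and pipetted into plastic, and some may stick. But each tube holds 2.5 nmol, so ordinary wall losses should be small, and the reference lot meets the same surfaces. Anything that degraded or aggregated irreversibly in the freezer is part of what the client wants measured.

Next it spends four hours with the yeast. Carried-over salts or calcium could suppress killing, but the cells are washed, and an inhibitory batch of buffer would also make the reference fail. Could the EDTA do the killing itself? At 25 µM and pH 4, where its chelation is much weakened, I doubt it. Besides, the buffer-only tubes contain the same EDTA, acid and glucose, so any background death is already in my denominator. EDTA might assist the peptide, but the specification belongs to this assay, and an EDTA-free arm would spend scarce sample on a different question.

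Then cells and peptide go onto agar together. Dilution and the richer medium should largely stop further action. Clumping could make several survivors count as one colony, though I have no reason to think storage would replace killing with tenfold agglutination. As for survivors left unplated, 90% killing leaves about 1,000 cells per tube, so even a tenth of the volume gives about 100 colonies. Three tubes can readily separate that from an inactive lot.

The outcome I couldn't afford is no killing with no way to tell bad peptide from a bad run. The routine reference already settles that without using any client sample.

I'll run it as proposed: three peptide tubes at 25 µM against three buffer-only tubes, alongside the usual reference lot. In a valid run, over 90% killing relative to buffer means the lot still meets specification, and anything less gets reported as the measured kill. I'm confident this answers the client's question under house assay conditions.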